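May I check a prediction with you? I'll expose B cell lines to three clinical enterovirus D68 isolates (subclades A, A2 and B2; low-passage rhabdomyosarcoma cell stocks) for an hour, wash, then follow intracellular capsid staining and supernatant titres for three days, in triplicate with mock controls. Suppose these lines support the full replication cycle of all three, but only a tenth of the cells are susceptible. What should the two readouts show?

If these curves misled me while the mocks stayed clean, I would look first at the inoculum, because mocks reveal nothing about its history or how much survives washing.

Growth in rhabdomyosarcoma cells could select variants with altered receptor use, such as heparan sulphate binding. To misrepresent the patients' viruses, though, such variants would have to take over within a few passages and confer B cell infection in three separate isolates. That seems unlikely, and it would not alter this prediction, since the lines are assumed to support these stocks. Sequencing against the original specimens would matter mainly for a later claim about tropism in patients.

Residual inoculum is the other candidate, because it could hide a modest yield. As a rough estimate, a tenth of a million cells releasing 10 to 100 infectious units each would give one to ten million units. Carryover would have to approach that amount to conceal growth, whereas thorough washing should leave far less. A sample taken immediately after washing provides the baseline.

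I therefore expect capsid staining to start near background, then reveal a distinct positive minority within roughly 8 to 24 hours. With enough virus to reach most susceptible cells at once, it should peak at or somewhat below 10%. With less, it should climb towards that limit over successive rounds. It should not sweep through the culture, and it may fall by days two to three as infected cells die and resistant cells keep dividing, provided susceptibility is a stable trait.

Supernatant titres should rise clearly above the post-wash baseline for all three isolates, by roughly one to three logs over the first day or two, then level off or decline as susceptible cells run out. Timing and peaks may differ between isolates, and mocks should stay negative. A small stained fraction alongside a substantial titre rise is just what I would predict.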